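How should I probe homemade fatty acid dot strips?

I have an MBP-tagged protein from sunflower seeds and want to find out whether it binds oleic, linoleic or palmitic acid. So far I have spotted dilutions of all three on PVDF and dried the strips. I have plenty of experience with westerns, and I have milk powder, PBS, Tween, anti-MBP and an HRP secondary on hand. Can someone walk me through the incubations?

The usual move is to block for an hour and add your protein afterward, but on lipid spots that can leave real binding patchy or undetectable. The working theory is that milk proteins get there first and physically shield the lipid.

Instead, let blocking and binding happen in the same bath. Make up 5% skimmed milk that day in PBS plus 0.1% Tween 20, and add your protein at 1–5 µg/mL **before the strip goes in**. Slide the dry strip in and rock it for 90 minutes at room temperature. Milk outweighs your protein by thousands of times, so it should still keep the background down. Give the strip four 10-minute washes in PBS-Tween, then an hour with each antibody in milk, repeating the washes each time.

This tip comes from one lab and the size of the gain is uncertain. To check it, pre-block a spare strip, give it the same 90 minutes with protein, and image the two together. Run MBP alone, a solvent dot and a known binding pair too, and back up any hit with a solution assay such as microscale thermophoresis.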